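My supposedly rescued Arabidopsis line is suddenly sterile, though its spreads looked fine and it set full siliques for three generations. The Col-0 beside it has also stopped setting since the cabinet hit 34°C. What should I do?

The heat is almost certainly responsible, since Col-0 failed too and your rescue held for three generations. At 34°C, Arabidopsis meiosis and pollen development both suffer, so even buds with normal spreads can end up sterile.

Move the plants to 20 to 22°C, water normally, and mark each stem with thread at the newest open flower. Existing empty siliques won't fill, but new flowers should set in one to two weeks, once the damaged buds have passed. If the main stems are spent, cut them back to encourage side shoots. Have the cabinet checked, and log the temperature at plant height for a few days before trusting it again.

To follow recovery, Alexander-stain anthers from both lines every three or four days. If both stay sterile after three weeks, look for continued overheating, drought or thrips. Only if Col-0 recovers and your line doesn't would I genotype it and check for transgene silencing.

Sow some seed from the last good generation now, alongside Col-0, as insurance. Leave anything fixed during or just after the hot spell out of your meiotic data, and avoid using seed from those flowers for your stocks, because heat can produce unreduced pollen and hence triploid offspring.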